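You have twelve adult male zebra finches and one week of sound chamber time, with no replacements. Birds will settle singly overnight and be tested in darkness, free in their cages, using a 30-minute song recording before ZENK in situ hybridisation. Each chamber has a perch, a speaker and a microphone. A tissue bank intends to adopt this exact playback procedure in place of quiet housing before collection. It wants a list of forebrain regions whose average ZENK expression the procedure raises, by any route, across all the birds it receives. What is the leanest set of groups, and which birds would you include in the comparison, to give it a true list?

The quantity required is the average change in expression when the whole procedure replaces quiet housing. A conventional ZENK experiment would compare playback with silence and discard birds that vocalised. If that produced a false list, the likeliest culprit would be the assumption that a bird's own behaviour is contamination.

Playback may provoke calling, hopping, arousal or occasionally song, even in darkness. Singing can induce ZENK in HVC, RA and Area X, and movement can induce it in adjacent tissue. This would undermine a claim about hearing, but the bank's birds will respond in these ways too, and it has asked for increases by any route. Removing responders would erase real effects. Removing unresponsive birds would exaggerate them, as would removing controls that sing spontaneously. The microphone therefore supplies no grounds for exclusion.

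Extra groups hearing noise or reversed song would help explain an increase, which is not required, while reducing replication. A quiet group is indispensable because basal expression differs among regions. Overnight settling allows handling-induced message to decay, and collection at the end of the 30 minutes falls near the mRNA peak, so neither calls for another control. Running birds as matched pairs keeps day, hour and hybridisation batch from tracking treatment.

Six birds per group should reveal large, consistent increases. A region driven only in an occasional singer may remain uncertain, but no other allocation of twelve birds would remove that limit.

Randomise six birds to the exact playback procedure and six to quiet housing without playback, collected and processed in matched pairs. Include all twelve, whether or not they sing, call or move. List the regions whose mean expression is higher after playback, with confidence intervals. This is very likely to identify the strong effects, although weak ones may be missed.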